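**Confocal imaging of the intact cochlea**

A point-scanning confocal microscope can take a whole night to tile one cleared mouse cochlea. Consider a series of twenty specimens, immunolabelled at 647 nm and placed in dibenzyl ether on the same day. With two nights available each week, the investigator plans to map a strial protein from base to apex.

Such a queue outlasts the safe storage period, however durable the fluorophore. Once cochleae have spent one to two weeks in this solvent, the stria develops nonspecific emission that may overwhelm the antibody signal. It appears at 647 nm, and still more consistently at 790 nm. Confocal sectioning cannot reject it, because it originates within the tissue being measured.

Clear only the specimens that can be scanned within seven days. For waits of several weeks, substitute ethyl cinnamate, first checking that residual pigment does not hide the target. Keep incubations stationary, as rocking can rupture the organ of Corti.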